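What does a cutoff remove besides rubbish? Mobile DNA elements called SVAs sometimes carry neighbouring sequence to a new site. Analysts who accept that cargo only when it is long enough and matches a single location miss real events, since some segments are tiny and others recur in sibling insertions.

Ultrasound imagers map vessels by detecting injected microbubbles. Keeping only a fixed number of the brightest spots per frame can wipe out a faint layer of vessels beside a bright one, probably because clutter and noise outrank the dim bubbles. Each cutoff suits the conspicuous cases and deletes a particular kind of real one.

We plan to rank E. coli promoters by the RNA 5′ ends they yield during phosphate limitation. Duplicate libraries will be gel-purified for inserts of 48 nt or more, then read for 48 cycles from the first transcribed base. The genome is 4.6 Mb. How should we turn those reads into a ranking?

The tempting choice is to accept only complete matches, another criterion modelled on the ideal case and blind to whatever falls short. Short inserts are our tiny cargo segments: their reads end in adapter and are rejected. The promoters producing them are our faint vessels, and would sink down the ranking.

No analogy could tell you that such inserts survive the gel, but they can, sometimes supplying about half the reads. Why they do is unsettled. So locate the 3′ adapter in your raw reads, trim it, and align. For reads still unplaced, try ever shorter exact 5′ prefixes.

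A tiny SVA segment can be checked against a few candidate parents, whereas we must search a whole genome, so we still need a floor. A 9-base sequence matches here about 35 times by chance. Start at 14–16 nt and adjust using shuffled reads. Call an insert short only if adapter follows it, and rank promoters within each length class, because short and full-length inserts may favour different ones.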